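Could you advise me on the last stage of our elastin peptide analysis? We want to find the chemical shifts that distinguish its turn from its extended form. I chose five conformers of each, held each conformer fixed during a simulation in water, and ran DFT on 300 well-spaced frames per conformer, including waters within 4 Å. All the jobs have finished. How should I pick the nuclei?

Most people would first average the shifts they already have and compare the two forms, and that is right here. Explicit waters cause trouble when each of a handful of conformers carries just one frozen solvent arrangement. Accidental water positions then inflate the scatter, and continuum solvent alone tends to discriminate better. You have 300 arrangements per conformer, which cuts that noise roughly seventeenfold if they are independent. Keep the waters and their benefit for amide protons.

Average each nucleus over the 300 frames, giving five conformer values per form. Take the mean and standard deviation s of those five, then calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2]. Values above 3.29 correspond to less than 10% overlap for Gaussians of equal width. Apply this to all nuclei regardless of atom type.

Reports on solvent treatment do not all agree, so confirm that your own averages have settled. Analyze the first and last 150 frames separately, and go ahead with the nuclei that pass in both halves.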